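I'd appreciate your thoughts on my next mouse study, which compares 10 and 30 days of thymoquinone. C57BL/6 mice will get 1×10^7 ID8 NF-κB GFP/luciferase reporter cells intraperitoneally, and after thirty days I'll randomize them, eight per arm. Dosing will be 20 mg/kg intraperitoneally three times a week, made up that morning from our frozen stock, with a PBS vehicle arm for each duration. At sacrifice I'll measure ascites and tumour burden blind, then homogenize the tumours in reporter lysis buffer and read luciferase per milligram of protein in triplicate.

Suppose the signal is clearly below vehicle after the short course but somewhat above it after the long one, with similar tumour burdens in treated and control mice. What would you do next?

Only the ID8 cells carry the reporter, and luciferase turns over within hours, so you're reading recent NF-κB activity in tumour cells, divided by protein from everything in the nodule. Each duration has its own vehicle arm, which takes care of tumour age and repeated injections, and expressing the signal per milligram takes care of sample size.

My first thought is whether the frozen stock could fade over a month, since thymoquinone is sensitive to light and unstable in water. But the aqueous dilution is fresh each morning, and a concentrated stock kept frozen and dark should hold up much better. Besides, lost potency would bring the signal back towards vehicle without carrying it above, so it wouldn't explain a real overshoot.

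I'd therefore take the pattern at face value: thymoquinone suppresses tumour NF-κB activity early, the suppression is lost and perhaps reversed with continued dosing, and neither course measurably reduces tumour burden. How firmly I'd say "reversed" depends on the spread among the eight mice. I'd test the treatment-by-duration interaction on log signal, averaging the triplicates to one value per mouse, and look at the confidence interval for the 30-day difference.

Next I'd go after the biology, using material saved from the same animals, so fix and freeze some tumour before homogenizing and keep the ascites. Stain for nuclear p65 alongside a tumour marker, and measure a few NF-κB targets such as Nfkbia, Tnf and Il6 by qPCR. Then look for what might be driving the pathway back up. Macrophages and cytokines in the tumours and ascites are the natural first candidates.

If those rise with the long course, I'd repeat it with and without macrophage depletion. If they don't, I'd culture tumour cells from treated and vehicle mice and rechallenge them with thymoquinone, to see whether the cells themselves have adapted.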